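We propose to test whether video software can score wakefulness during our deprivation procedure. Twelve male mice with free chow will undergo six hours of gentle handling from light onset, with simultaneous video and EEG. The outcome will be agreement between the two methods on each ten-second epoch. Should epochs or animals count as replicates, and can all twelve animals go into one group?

Before endorsing one group, I considered whether the procedure changes more than sleep. It can: mice may lose about 5% of their weight with food present, or eat much more. This varies by laboratory, so a study attributing physiology to lost sleep should check intake and time-matched weight, and may need fasted or intake-matched controls.

That confusion requires a claim about what caused a change in the mouse. You ask only whether two instruments agree about the same mouse at the same moment. Any hunger or extra feeding belongs to the procedure that the software must cope with, and the EEG remains the reference whatever keeps the animal awake.

Keep all twelve together, on ordinary chow. Treat animals as the replicates, because neighbouring epochs are correlated. Calculate agreement separately for EEG-defined sleep and wake in each mouse, and report confidence intervals across mice.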